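How much gets thrown away for being slow? Rare sugar-binding proteins displayed on phage may gain only modestly at each round of selection, perhaps because their phages grow poorly. Stop at the customary third round and they're too scarce to find, though further rounds can recover them.

Leaves engineered to make the plastic PHB can likewise seem barren at day five, when fluorescent reporters are brightest. With a second delivery of the genes and a harvest at day thirteen, polymer is measurable. Each early verdict apparently reflects a timetable meant for something faster.

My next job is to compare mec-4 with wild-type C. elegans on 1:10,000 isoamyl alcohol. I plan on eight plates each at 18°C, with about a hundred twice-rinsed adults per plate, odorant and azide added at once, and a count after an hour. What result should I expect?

I too am using a standard deadline on a nonstandard subject, and risk reading delay as weakness. Rinsed mec-4 worms stick together for some 15 minutes, so I expect their index to fall short of their ability, by an unknown amount. They can beat wild type on this odorant, and I might see only a tie.

Adding time, as one adds selection rounds, isn't enough, because my gradient ages. Subtracting worms at the origin won't undo that either. I'll move the start instead: both strains get 15 minutes to disperse, then odorant and solvent, then azide 5 minutes later. After the same interval of more than 2 hours, I'll compare only the numbers held in the two traps.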